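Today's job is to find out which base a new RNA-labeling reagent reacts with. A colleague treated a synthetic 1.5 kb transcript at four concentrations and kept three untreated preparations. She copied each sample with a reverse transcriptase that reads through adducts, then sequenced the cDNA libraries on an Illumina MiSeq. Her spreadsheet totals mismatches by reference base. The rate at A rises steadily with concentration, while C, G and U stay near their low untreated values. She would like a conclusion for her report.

Can I take these totals at face value? They can mislead in direct RNA nanopore data from R9.4.1 pores and Guppy. There, U is already miscalled most often and can collect most of the added errors even when C is modified, possibly because the pore senses several neighbors together. Such data call for ranking individual positions against unmodified controls.

These reads, though, came from cDNA on a MiSeq. No modified RNA passed through a pore. The added mismatches arise when reverse transcriptase inserts the wrong nucleotide, generally opposite the adduct itself, and the instrument then reads ordinary DNA. Grouping by reference base is appropriate here.

I will do the usual quality filtering, exclude primer-binding regions, and calculate mismatches / (matches + mismatches) for each of the four bases. Then I will subtract the untreated means and plot against concentration, showing the spread among controls.

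If her pattern holds, I will report that the reagent modifies adenosine, with the routine qualification that adducts which the enzyme copies correctly would go unseen.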